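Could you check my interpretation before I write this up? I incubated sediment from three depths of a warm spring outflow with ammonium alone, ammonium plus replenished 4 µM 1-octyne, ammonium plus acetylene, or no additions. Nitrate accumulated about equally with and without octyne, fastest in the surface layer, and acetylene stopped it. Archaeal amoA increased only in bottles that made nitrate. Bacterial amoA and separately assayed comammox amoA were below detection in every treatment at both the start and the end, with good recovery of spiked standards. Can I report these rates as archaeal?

Yes, the usual reading is appropriate here. Octyne misleads when a sediment contains ammonia-oxidizing bacteria that keep working despite the dose. Their nitrate is then credited to archaea, and uneven inhibition can create a false depth trend. You have no detectable bacterial ammonia oxidizers, even after incubation with ammonium and no inhibitor, so there is no appreciable population to escape. Your spike recovery argues against a failed assay, and you have covered comammox, which standard primers miss.

Go ahead with the ordinary calculation.

1. Calculate nitrate production per gram of dry sediment for each bottle over the same interval.
2. Take the rate under octyne as the archaeal rate at each depth.
3. Subtract it from the uninhibited rate to obtain the bacterial rate, and give the uncertainty of that difference, which should lie near zero.
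4. Compare archaeal rates among depths, and report the qPCR detection limits alongside them.

You do not need a dose series or a model of partial inhibition. Your faster surface rate can be reported as faster archaeal nitrification under these incubation conditions.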